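How much of a signal belongs to the part we care about? Tagged protein in virus-like delivery particles can be measured by a light-producing assay. Yet untagged particles can also give light, possibly by weakly activating the detection enzyme, and a buffer blank misses this. Whenever a control removes the carrier along with its cargo, the cargo collects credit for both.

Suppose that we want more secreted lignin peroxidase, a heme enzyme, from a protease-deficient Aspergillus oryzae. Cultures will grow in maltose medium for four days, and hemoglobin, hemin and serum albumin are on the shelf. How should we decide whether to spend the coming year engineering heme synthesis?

Hemoglobin, like a tagged particle, is mostly carrier. Heme corresponds to the tag and unsupplemented medium to the buffer, so comparing those cultures could exaggerate a heme shortage and waste the year. Unlike the particles, however, hemoglobin has no matched blank on this shelf.

The choice of substitute matters. With manganese peroxidase in Aspergillus niger, even without the protease regulator prtT, heme-free soy or milk can match hemoglobin while hemin does nothing. Albumin recovers little of the gain, falsely implicating heme. Laboratories differ on this, and for A. oryzae it is only a suspicion. Test 5 g/L soy protein and 7.5 g/L skim milk beside hemoglobin at matching doses, fresh hemin and no supplement, sampling daily. Prioritize heme engineering only if hemin helps, alone or added to protein.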